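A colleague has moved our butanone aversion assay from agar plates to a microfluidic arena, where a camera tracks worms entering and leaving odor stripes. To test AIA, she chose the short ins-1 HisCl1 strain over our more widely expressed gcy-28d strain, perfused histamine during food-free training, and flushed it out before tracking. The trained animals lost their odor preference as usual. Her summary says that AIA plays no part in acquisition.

The negative rests on a driver restricted to AIA. Other neurons may compensate, or silencing may be incomplete, and finer tracking fixes neither problem. She should run the gcy-28d strain through the arena. If histamine blocks its learning, she should knock down HisCl1 in AIA using sense and antisense RNA from the long ins-1 promoter, checking cell specificity with an equivalent GFP knockdown. Learning that returns under histamine would place AIA in the responsible circuit. Her present result does not exclude it.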